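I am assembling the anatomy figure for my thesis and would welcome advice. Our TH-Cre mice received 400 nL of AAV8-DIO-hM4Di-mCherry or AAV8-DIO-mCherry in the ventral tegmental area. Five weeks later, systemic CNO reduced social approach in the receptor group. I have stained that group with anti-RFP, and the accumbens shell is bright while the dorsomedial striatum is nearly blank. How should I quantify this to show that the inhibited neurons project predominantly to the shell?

Images like yours arise because mCherry is attached to the receptor and appears wherever the receptor accumulates. A blank region may lack axons from these neurons, or it may contain axons with little receptor, probably because of trafficking. Antibody amplification does not settle which. Systemic CNO acts on cell bodies, so it can reduce output from unseen branches too. Even "predominantly" is therefore premature.

Build the projection figure from your DIO-mCherry mice, whose reporter fills the cytoplasm. First check that promoter, titer, volume, coordinates and expression time were comparable. Compare the labeled midbrain populations, looking especially for spread into the substantia nigra, which supplies the dorsal striatum. Then stain matched sections from both groups together, image them with identical settings, and measure the labeled area in each region.

If both maps favor the shell, report preferential targeting. If free mCherry extends dorsally, describe those outputs as potentially inhibited. Evidence for this mismatch is qualitative and offers no correction factor, so rely on your own comparison. Calling the dorsomedial striatum spared would require measuring dopamine release there with and without CNO.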